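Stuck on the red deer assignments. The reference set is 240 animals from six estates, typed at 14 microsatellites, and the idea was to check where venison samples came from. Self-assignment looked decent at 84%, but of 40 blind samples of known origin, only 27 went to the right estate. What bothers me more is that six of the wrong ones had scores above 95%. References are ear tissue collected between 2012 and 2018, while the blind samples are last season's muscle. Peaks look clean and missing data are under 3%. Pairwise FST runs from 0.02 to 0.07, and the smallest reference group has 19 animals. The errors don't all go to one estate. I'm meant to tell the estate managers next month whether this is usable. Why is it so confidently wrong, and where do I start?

Most likely the estates are too similar and the scores overstate certainty. They only compare your six candidates, so even a poor match can score 95%. The 84% is also inflated if animals weren't left out of their own reference group.

Start by rerunning with leave-one-out validation, removing close relatives and balancing group sizes. Run exclusion tests in GeneClass2 on the six confident errors.

Next, retype those six alongside a dozen references, since allele calls can shift between batches. Rebin if the reference calls change. Otherwise, check sex and stocking records, because stags disperse and older references may no longer represent the herds. Aim for 40 to 50 recent animals per estate.

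Tell the managers that 68% accuracy cannot establish estate of origin. Regional groupings may work, or matching venison directly to tissue kept from each carcass.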